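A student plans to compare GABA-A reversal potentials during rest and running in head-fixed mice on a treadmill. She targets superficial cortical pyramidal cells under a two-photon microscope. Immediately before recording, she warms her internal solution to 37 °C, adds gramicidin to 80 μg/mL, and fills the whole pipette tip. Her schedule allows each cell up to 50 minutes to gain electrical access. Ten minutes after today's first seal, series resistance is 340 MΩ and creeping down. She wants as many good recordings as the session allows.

**1. What should she do with this cell?**

She should leave it and take a new pipette. With a fresh, warm mixture this concentrated, cortical patches that will work in vivo get below 100 MΩ within about 10 minutes of sealing. Those that miss the mark reportedly never become usable, even if they keep creeping down. Her allowance suits slices, and here it would spend another 40 minutes that could go to other neurons.

**2. If the next cell drops twentyfold in eight minutes, has it ruptured?**

Speed alone does not show that, because this is the expected pace. She can begin once resistance plateaus under 100 MΩ. With a high-chloride internal solution, rupture shows itself as an abrupt, persistent move of the GABA-A reversal potential toward 0 mV.

**3. What would justify a later deadline?**

The rule reflects one laboratory's experience, so she should graph resistance over time for all early attempts. Widespread failure calls first for a new batch of solution. If successes bunch near minute ten, she can follow a few slower cells, extending the deadline only if they give usable data.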